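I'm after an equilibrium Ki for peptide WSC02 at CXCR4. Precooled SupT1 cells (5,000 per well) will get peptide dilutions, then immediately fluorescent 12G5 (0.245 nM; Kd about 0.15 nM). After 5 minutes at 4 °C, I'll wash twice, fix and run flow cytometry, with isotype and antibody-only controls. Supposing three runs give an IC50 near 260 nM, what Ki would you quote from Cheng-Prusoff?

Cheng-Prusoff would divide 260 nM by (1 + 0.245/0.15), giving about 99 nM. That correction assumes that both antibody and peptide have reached equilibrium, so the question is whether five minutes at 4 °C is enough.

Taking a rough antibody association rate constant of 10^5 to 10^6 per molar per second, your concentration and Kd imply a half-time to equilibrium of about 30 minutes to five hours. After five minutes, binding would have reached only about 1 to 11% of its final level. Getting close to equilibrium that quickly would need a rate constant above 10^7, which is implausible for an antibody binding cold cells. Even two hours could fall short.

This changes what the IC50 means. The factor of 2.63 accounts for antibody competing the peptide off the receptor, but so early on the antibody occupies too few receptors to do that. You are mainly measuring how much the peptide slows initial antibody binding. If the peptide equilibrates quickly, as is plausible at this modest affinity, it halves that rate when it occupies half the receptors. The IC50 then lies close to Ki itself, and the correction overstates affinity about 2.6-fold. If the peptide also binds slowly, its true Ki could be lower by an unknown amount. Your controls and three agreeing runs would not distinguish these cases.

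I would therefore not quote 99 nM as an equilibrium Ki. Report an IC50 of 260 nM under these five-minute, non-equilibrium conditions. My best provisional estimate of Ki is around 250 nM, assuming fast peptide binding. To measure it properly, repeat the curves at, say, 2, 4 and 8 hours and overnight in the cold, checking viability, and apply Cheng-Prusoff once both the antibody-only signal and the IC50 have stopped changing. I would expect the IC50 to rise towards roughly 650 to 700 nM if that assumption holds.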